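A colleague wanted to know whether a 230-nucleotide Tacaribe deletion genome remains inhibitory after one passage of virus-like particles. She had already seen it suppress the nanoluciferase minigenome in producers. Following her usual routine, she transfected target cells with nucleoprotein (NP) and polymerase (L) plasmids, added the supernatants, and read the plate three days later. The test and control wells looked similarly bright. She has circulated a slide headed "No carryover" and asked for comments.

The heading goes beyond what this plate can show. Supplying NP and L brightens Tacaribe targets but can largely conceal interference, even when the particles contain less minigenome. The likely explanation is that the two genomes no longer compete for scarce machinery.

She should base her conclusion on targets that receive no plasmids. I would harvest at 72 hours, divide every supernatant between untransfected and helper-transfected targets, and read both 72 hours later. For each target type, she should calculate deletion-genome signal divided by control signal. If only the untransfected ratio falls clearly below one, inhibition carries over and her routine concealed it.

That reading requires the untransfected control to sit well above the background from producers without L and to decline with supernatant dilution. Measuring both RNAs in the particles would also help, although separating poorer delivery from continued competition takes a comparison at matched minigenome input.

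Support for masking is narrow, and lower helper doses are untested, so simply using less plasmid would not replace the untransfected wells.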